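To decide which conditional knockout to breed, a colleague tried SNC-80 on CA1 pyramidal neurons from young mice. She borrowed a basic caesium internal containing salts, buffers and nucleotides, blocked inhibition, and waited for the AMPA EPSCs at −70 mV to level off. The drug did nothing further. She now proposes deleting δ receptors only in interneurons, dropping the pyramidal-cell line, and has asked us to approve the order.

Keep both lines under consideration. Her pipette may have washed out polyamines, raising EPSCs beforehand and hiding the postsynaptic unblocking thought to underlie enhancement by δ agonists and tianeptine.

She should repeat with 100 µM internal spermine, monitoring from break-in under GABA-A blockade. Enhancement there would argue against disinhibition alone. This may not hold in every lab, so she should alternate the old and new solutions before ordering.

Any µ-receptor line needs separate justification. Direct µ enhancement remains disputed, so she should first test that agonist with inhibition both working and blocked.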